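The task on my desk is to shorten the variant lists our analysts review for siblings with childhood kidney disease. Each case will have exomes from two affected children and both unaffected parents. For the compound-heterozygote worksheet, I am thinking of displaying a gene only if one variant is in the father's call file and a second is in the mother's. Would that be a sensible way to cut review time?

A father's or mother's call file can lack an allele that they really carry. My rule would then hide the causal gene, even with both variants plainly called in the children. I can shorten the lists using the siblings instead, by requiring at least two shared heterozygous variants per gene, each below 0.01 in frequency. Parental origin can be filled in afterward. If a variant is in neither parent's file, the analyst can check their alignments before dismissing it. I'll filter on sibling sharing and show inheritance as an extra column.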